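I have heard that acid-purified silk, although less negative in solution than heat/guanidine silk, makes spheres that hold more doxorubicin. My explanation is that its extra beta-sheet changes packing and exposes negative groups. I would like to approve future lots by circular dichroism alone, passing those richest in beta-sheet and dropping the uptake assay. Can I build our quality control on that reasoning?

Passing lots on their spectra could credit folding for binding that comes from contamination. Follow where the drug goes.

1. Drug of concentration C₀ in volume V meets spheres of mass m, leaving concentration C in the supernatant. Mass balance gives loading L = (C₀ − C)V/m.

2. Both silk and any trapped nucleic acid bind doxorubicin, so L = L(silk) + L(nucleic acid).

3. Acid-route spheres are about twice as negative and have roughly 1.7 times the L, as known for one MS2(9x) batch loaded in water.

4. To predict that gain from a spectrum, you must assume that the second term is negligible and that beta-sheet raises the first through packing.

Step 4 is the likely explanation, but it is unproven. The routes differ in several operations, and the acid route skips DNase, so nucleic acid could supply both charge and binding.

Measure A260/A280 on every lot. For contaminated lots, try nuclease, remove the fragments, and see whether fresh spheres retain the gain. Start with acid purification, but approve lots on cleanliness and measured L.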